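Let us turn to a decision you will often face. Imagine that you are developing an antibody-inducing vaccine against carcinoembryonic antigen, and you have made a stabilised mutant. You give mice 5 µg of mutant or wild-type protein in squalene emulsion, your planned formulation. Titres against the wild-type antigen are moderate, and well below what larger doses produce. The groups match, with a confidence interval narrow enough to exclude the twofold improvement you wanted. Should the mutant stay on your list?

Think about when matching responses mislead us. With a powerful adenovirus, even a diluted dose may leave each transduced cell making so much antigen that a better design gains nothing. We would then retest in something weaker before rejecting it. But what did these mice receive? They had a small, fixed amount of purified protein. No transduced cells were supplying a surplus, and the titres could have gone higher. Your mutant had a fair chance and fell short of your target, so take it off the list.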